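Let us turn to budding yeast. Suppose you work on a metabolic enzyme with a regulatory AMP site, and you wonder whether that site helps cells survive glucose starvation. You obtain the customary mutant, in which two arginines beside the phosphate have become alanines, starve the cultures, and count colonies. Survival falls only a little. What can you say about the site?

You can say little yet, because the adenine pocket may still hold AMP. In E. coli RNA polymerase, the traditional ppGpp Site 1 allele spares guanine recognition and causes mild DNA damage sensitivity, whereas disrupting that pocket nearly matches having no ppGpp. Whether your enzyme behaves similarly is a hypothesis to test. Take the best structure of its working state, and mutate the residues that recognize and pack against adenine, plus one phosphate contact. Measure AMP binding to the wild type and both mutants in that state. Interpret survival once you know binding is gone.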